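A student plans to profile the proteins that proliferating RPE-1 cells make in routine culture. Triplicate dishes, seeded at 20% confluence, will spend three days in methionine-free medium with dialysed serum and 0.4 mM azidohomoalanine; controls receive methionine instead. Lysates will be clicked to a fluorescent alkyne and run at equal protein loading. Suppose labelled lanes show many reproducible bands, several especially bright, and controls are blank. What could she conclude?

Let's start with what makes a band. We see fluorescence where azidohomoalanine (AHA) has replaced methionine in a protein, and the blank controls tell us that the signal depends on AHA. They don't tell us whether the two sets of cells were in the same state.

So we ask what three days in this medium does. Methionine is essential, and dialysing the serum removes nearly all of the remaining free supply. AHA is charged onto tRNA hundreds of times less efficiently, and it cannot replace methionine as the source of S-adenosylmethionine for methylation. Protein turnover returns a little methionine, but cannot support net growth. Meanwhile, we are asking cells at 20% confluence to double two or three times, building most of their protein from the analogue.

Could the disturbance be small enough to ignore? Over an hour or two it often is, but here it lasts several cell cycles. We should expect reduced translation, amino acid starvation and protein-folding stress responses, and arrest in these checkpoint-competent cells, perhaps with some death. The AHA dishes will probably stay sparse while the controls fill in. Equal protein loading hides that difference, and a consistent stress gives reproducible bands.

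We also can't read brightness as synthesis rate, because over three days it reflects methionine content and protein stability too. The bright bands could be ordinary abundant proteins or stress-induced ones, and the gel won't distinguish them.

She can therefore conclude that these proteins incorporated AHA and persisted in methionine-starved, probably arrested cells, but she cannot call them the profile of proliferating RPE-1. We would grow the cells in complete medium and pulse with AHA for about one to two hours while they are subconfluent, checking EdU incorporation and phospho-eIF2α against methionine controls. If she needs days of labelling, SILAC with heavy lysine and arginine in methionine-containing medium, read by mass spectrometry, would preserve growth.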